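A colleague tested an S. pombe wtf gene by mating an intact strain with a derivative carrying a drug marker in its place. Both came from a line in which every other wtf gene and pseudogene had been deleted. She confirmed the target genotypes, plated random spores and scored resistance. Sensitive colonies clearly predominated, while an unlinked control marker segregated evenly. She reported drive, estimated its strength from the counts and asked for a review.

Her analysis is appropriate. The reason to hesitate over a cross like this is that related stocks can differ at other wtf loci. Gene conversion during strain construction can give a close paralog, especially an antidote-only one, enough driver sequence to rescue spores lacking the driver. Where such paralogs exist, they should be sequenced in both parents before transmission is taken as a measure of killing.

Here, the parental line has no other wtf genes or pseudogenes. There is no paralog to convert and none to sequence, so that screen would add nothing.

She should take T as the number of drug-sensitive colonies divided by all colonies scored, give a binomial confidence interval and test against one half. The fraction of driver-free spores killed is then k = 2 − 1/T, and the same transformation gives its confidence limits. The usual check that the drug marker does not itself reduce spore viability still applies. With that in place, her report can go ahead as a measurement of drive in this background.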